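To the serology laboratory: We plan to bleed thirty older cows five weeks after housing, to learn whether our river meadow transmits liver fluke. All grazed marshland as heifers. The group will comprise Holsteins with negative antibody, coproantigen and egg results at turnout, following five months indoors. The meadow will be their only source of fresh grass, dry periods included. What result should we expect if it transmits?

Reply: You needn't worry about sampling too early, since antibodies appear within two to four weeks and you are allowing five.

You are judging a present location with animals that have a past, which misleads if they bring the signal with them. Untreated heifer infections can apparently keep many cows seropositive for years, probably through a few surviving flukes, so the marsh could make the meadow look guilty.

That requires cows to arrive with infection or antibodies. Yours will test negative after a winter long enough for an autumn infection to show, and will graze nowhere else.

Expect some positives if there is appreciable transmission, and attribute them to the meadow. If all stay negative, the risk was low that season. Send the thirty sera as planned, and we will report each as positive or negative.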